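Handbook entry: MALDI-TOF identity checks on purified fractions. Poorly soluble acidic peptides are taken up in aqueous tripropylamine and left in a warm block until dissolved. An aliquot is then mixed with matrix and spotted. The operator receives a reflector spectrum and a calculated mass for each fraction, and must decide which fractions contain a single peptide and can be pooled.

Trialkylamines can contain enough of their corresponding aldehyde to modify peptide N-termini, even when new or distilled. A second peak therefore need not mean an impure fraction.

1. Add n-propylamine to the tripropylamine solution at 7–9 mol% of the tripropylamine. Wait 20 minutes at room temperature before adding peptide, so that the primary amine can trap the aldehyde. Choose another base for fractions awaiting amine-reactive labeling, because n-propylamine competes for the label.
2. Inspect singly charged ions for a partner at +40.031, the propionaldehyde Schiff base. Expect +26.016 if triethylamine was substituted, or +12.000 for trimethylamine.
3. Check any partner by accurate mass and fragmentation. An N-terminal adduct moves the b ions but leaves the y ions in place.
4. Spot peptide prepared with no tripropylamine, untreated reagent and pretreated reagent. A peak confined to the untreated preparation is no reason to reject the fraction.

The evidence rests on a few peptides in molar amine. Dilute reagent may give little adduct, and workup may reverse some, so use step 4 to measure yours.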